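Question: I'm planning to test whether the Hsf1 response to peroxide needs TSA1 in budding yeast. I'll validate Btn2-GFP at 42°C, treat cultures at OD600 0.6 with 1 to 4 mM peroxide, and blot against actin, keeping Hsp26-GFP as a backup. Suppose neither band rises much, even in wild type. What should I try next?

Best answer: Your first choice and backup are the same kind of readout, and your validation uses another stimulus. Similar readouts can share a gap, conceivably because some signals send a regulator mainly to other promoters, so two negatives may say little more than one.

Tagged Btn2 and Hsp26 can respond to heat and starvation while barely moving with peroxide. You could end up abandoning a response that is there.

Try synthetic HSE-lacZ, which can detect peroxide although it reports starvation poorly. Findings elsewhere are mixed, so compare all three in your wild type first. Vary dose and time around 3 mM for 30 minutes, measuring β-galactosidase per milligram of protein against matched mocks. If lacZ responds reproducibly, check that mutating its elements removes the response, then score your deletion with it. Don't require the blots to confirm it.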